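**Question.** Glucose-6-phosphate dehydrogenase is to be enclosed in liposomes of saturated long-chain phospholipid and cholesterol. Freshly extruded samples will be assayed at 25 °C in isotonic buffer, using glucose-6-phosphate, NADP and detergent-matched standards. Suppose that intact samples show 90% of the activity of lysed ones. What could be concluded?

**Model answer.** The comparison assigns zero activity to enclosed enzyme, and such zeros can fail. A supposedly dead biotin-synthesis enzyme, for instance, can sustain bacterial growth when overproduced. In freeze-dried echogenic liposomes, enclosed tPA can cleave small peptides and appear external. Results there are mixed, so one checks for activity that resists the inhibitor PAI-1 unless detergent is present.

That problem requires substrate to get through to the enzyme. These vesicles are fresh, with tightly packed bilayers under no osmotic stress, and both substrates carry charged phosphate groups. Such molecules do not appreciably cross such membranes during an assay.

The intact rate therefore represents external enzyme, and the usual calculation applies: 100 × (1 − 0.90). About 10% of the active enzyme is enclosed, and the rest is free or exposed on the surface.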